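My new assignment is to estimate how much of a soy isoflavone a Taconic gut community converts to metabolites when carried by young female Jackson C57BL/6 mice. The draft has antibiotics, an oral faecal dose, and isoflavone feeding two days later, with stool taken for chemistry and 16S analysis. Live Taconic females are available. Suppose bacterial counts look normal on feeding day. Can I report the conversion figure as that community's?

That figure belongs to whichever bacteria are present when the isoflavone arrives. Two days after gavage, I'd have an unfinished community, since Taconic-like stool takes about a week in these mice. Normal counts wouldn't reassure me, as they return within a day.

Sharing a cage gives donor-like stool in one day. I'd allow a day of plain water after antibiotics, then keep each recipient with an untreated, age-matched Taconic female in a fresh cage with autoclaved supplies. Some of that early likeness could be donor material passing through, which I should state beside an early conversion figure.

Could I move the feeding instead? Then gavage on two consecutive days, at least a week's wait and a composition check would serve for stool.

Either route needs a four-week pilot in a few mice, with feeding day sampled and donor-specific and native 16S variants compared against untreated animals from both colonies. As the draft calls for day two, I'm requesting one donor per recipient and keeping them together throughout.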